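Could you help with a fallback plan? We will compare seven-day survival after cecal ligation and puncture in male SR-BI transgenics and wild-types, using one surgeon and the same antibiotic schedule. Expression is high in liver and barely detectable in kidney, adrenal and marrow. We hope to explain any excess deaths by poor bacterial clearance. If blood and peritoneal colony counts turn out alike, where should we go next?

Consider what your engineered liver removes from circulation. An organ can be genetically almost untouched and still be disabled because its raw material is going elsewhere, and an expression survey will never reveal that.

Mouse adrenals stock their cholesterol from HDL. With extra hepatic SR-BI, they can lose nearly all their stored lipid even in health, probably because the liver intercepts it. Corticosterone still climbs in sepsis, but may reach only about three-fifths of the wild-type level. The resulting deaths can look like failed innate immunity. The evidence is limited, though it concerns antibiotic-treated males like yours.

Before adding immune assays, measure cortical lipid with Oil Red O and compare corticosterone between genotypes at 24 hours. Then run four survival arms, with steroid and vehicle for each genotype. Immediately after surgery, give 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Follow with half doses daily for four days.

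Read the outcome within each genotype, as steroids can erase the difference by lowering control survival. If transgenics do no better on steroids than on vehicle, pursue other mechanisms. If they improve, and the lipid and hormone results agree, infer an adrenal contribution.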